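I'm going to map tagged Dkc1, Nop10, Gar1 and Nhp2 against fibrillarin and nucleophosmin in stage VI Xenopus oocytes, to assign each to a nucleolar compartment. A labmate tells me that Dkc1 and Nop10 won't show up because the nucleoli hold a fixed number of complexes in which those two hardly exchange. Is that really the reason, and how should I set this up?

That explanation is possible but unproven; the fusions might instead fail to assemble. The pattern itself is known from bench work: both reach the oocyte nucleus without detectable nucleolar accumulation, so blank nucleoli would not exclude residence.

Map Gar1 and Nhp2 in oocytes, where they accumulate. Map Dkc1 in embryos, starting with 100–500 pg at the one- or two-cell stage and imaging after gastrulation. For Nop10, check embryos for enrichment first. If there is none, blot for intact protein and try moving or shrinking the tag. Assign its compartment only once you see accumulation.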